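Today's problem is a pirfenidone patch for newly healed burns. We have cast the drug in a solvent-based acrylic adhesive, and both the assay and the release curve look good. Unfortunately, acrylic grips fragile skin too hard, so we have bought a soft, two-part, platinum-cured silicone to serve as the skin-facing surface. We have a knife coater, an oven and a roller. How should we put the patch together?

Spread the silicone on the acrylic while it is still liquid, and cure it right there. You might prefer to cure it separately and roll it on, but that bond is weak, and the gel can stay on your patient. Liquid probably anchors because it wets the surface before setting. To get a complete cure, first dry the matrix to under 1% solvent, then apply 15–20 mg/cm², since 10 is borderline. Start with 20 minutes at 80 °C. The evidence against lamination is limited, so peel samples off a test surface and look for residue.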